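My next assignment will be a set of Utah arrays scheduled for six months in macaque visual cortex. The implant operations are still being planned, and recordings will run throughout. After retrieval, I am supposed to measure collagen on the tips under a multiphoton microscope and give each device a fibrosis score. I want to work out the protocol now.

The usual approach counts every collagen-covered tip as fibrotic, but collagen doesn't reveal where a tissue came from. On Utah arrays removed from human cortex, the covering can include native pia, and second-harmonic generation (SHG) detects both pia and scar. Matching vessels identifies pia there. Its reliability in macaques is unproven, so I'll use it as my starting point and check it in our material.

1. I must ask for a sharp photograph of each implant site before insertion, with the array's eventual position and orientation noted. This matters most, because I can't obtain it afterwards.

2. I'll request recordings as close to retrieval as possible, and log any surgery between the last session and removal.

3. I'll keep the arrays uncleaned and take SHG mosaics side-on and tip-on, using 920 nm excitation, detection around 460 nm and 10% overlap.

4. I'll trace visible vessels and place the traces and electrode grid on the photograph. As a check, a colleague will compare them with unlabelled photographs from all our animals. If the wrong site fits equally well, I won't accept the match. A convincing fit would indicate pia, with scar still possible in the same patch. Tissue without vessels could be either.

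5. I'll graph spike amplitude over time for electrodes under matched tissue. Large spikes count against a failed insertion. If they continue until just before retrieval, they favour the pia having shifted during removal. If they fade, or recording stops weeks early or before another operation, I'll leave the timing open, because the array might have backed out in the living animal.

I'll replace the single fibrosis score with a coverage map. Regions that pass the matching check will be reported as containing native pia, and all other covered regions as collagen-rich adherent tissue of undetermined origin.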